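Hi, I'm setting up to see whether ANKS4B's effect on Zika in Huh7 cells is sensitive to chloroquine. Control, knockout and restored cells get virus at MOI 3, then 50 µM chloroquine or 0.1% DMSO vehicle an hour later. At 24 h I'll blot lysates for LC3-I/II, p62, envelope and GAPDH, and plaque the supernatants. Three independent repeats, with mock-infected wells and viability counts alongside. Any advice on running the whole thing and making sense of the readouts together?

The vehicle could in principle shift baseline autophagy over 23 hours, but it would need to rival chloroquine's effect or act differently across the lines. At 0.1%, DMSO is normally well tolerated by Huh7 cells, so this is unlikely. Solvent should simply match across arms: chloroquine diphosphate is dissolved in water, so those wells would also need 0.1% DMSO.

More relevant is that 50 µM chloroquine may suppress virus so strongly, or stress cells so much, that the lines converge artificially. Adding it after an hour spares some entry, and the viability counts will expose toxicity. A lower dose is needed only if viability falls appreciably or titres approach the detection limit.

Chloroquine also neutralises compartments used for viral entry and maturation. This limits mechanistic claims, but does not undermine a test of chloroquine sensitivity.

The experiment can proceed as planned. Wash off the inoculum uniformly before dosing, resolve LC3 on a roughly 15% gel with PVDF transfer, and keep envelope signals unsaturated. Chloroquine should raise LC3-II and usually p62, including in mock wells, confirming lysosomal blockade. The LC3-II increase over vehicle, normalised to GAPDH, estimates flux, although 23 hours of treatment may compress differences. Then compare the knockout-to-control ratios for envelope and titre with and without drug. A knockout advantage that is reversed by restoration and shrinks under chloroquine indicates sensitivity, while an unchanged ratio indicates insensitivity even if all titres fall. Titres falling more than envelope suggest impaired maturation or release. Attributing sensitivity specifically to autophagy would require ATG5 or ATG7 depletion.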